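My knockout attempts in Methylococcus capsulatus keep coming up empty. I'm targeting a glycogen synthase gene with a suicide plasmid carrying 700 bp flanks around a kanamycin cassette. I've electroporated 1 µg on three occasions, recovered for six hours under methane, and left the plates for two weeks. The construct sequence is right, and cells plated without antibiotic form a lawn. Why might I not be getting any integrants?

Most likely too little DNA is getting in. Electroporation is inefficient in M. capsulatus, restriction compounds this, and integration is rare. Your flanks are adequate, and the lawn only shows survival.

Switch to conjugation from E. coli S17-1, making sure your plasmid has oriT. Mate for 48 hours at 37 °C under methane on NMS with 0.02% proteose peptone, then select on plain NMS with 25 µg/mL kanamycin. Restreak to remove donors and check both junctions and gene loss by PCR, since single crossovers are common.

Mate a replicating IncP plasmid carrying the same cassette alongside. If that fails too, suspect transfer or selection, and titrate the kanamycin. If only the knockout fails, try 1 to 1.5 kb flanks before suspecting that the gene is essential.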